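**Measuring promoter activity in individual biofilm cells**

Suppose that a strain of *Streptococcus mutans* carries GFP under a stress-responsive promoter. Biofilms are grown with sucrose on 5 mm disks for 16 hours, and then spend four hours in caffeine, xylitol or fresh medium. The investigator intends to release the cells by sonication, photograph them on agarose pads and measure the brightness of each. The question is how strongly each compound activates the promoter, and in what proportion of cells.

The usual approach is to find a sonication routine that disperses untreated biofilms and use it throughout. This assumes that treatment leaves cohesion unchanged. Yet four hours of stress can roughly double stiffness, even while growth is inhibited, apparently because the induced surface lectin GbpC ties cells to existing glucans. The control routine then leaves large aggregates. If image analysis rejects these, it may discard the strongest responders and understate induction.

Dispersal must therefore be calibrated on the most resistant condition.

1. Grow pilot biofilms for every condition, and place each disk in 750 µl of buffered saline in an ice-cold cup horn.
2. Sonicate at full amplitude for 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off. Twelve is a reasonable starting point, although instruments differ.
3. Photograph at least three transmitted-light fields per sample. The aggregated fraction is the area of objects larger than a pair divided by total cell area. It understates thick clumps.
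4. Select the shortest routine that disperses the toughest condition, and use it for every group.
5. Verify that aggregated fractions are similarly low, and that the added cycles have reduced neither viability nor fluorescence in controls.

If cohesion is itself of interest, give separate biofilms the mild routine that just disperses controls and score the remaining aggregates. To screen a new compound, grow liquid cultures with and without it, add high-molecular-weight dextran to 100 µg/ml, and swirl for up to two minutes. Faster clumping warns of toughening.

The response to caffeine and xylitol requires an intact IrvR/IrvA stress pathway, and glucan-poor biofilms may not show it. Evidence for sonication resistance is qualitative and limited to one strain background in vitro, and the imaging bias is inferred, so measure aggregation in your own samples.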